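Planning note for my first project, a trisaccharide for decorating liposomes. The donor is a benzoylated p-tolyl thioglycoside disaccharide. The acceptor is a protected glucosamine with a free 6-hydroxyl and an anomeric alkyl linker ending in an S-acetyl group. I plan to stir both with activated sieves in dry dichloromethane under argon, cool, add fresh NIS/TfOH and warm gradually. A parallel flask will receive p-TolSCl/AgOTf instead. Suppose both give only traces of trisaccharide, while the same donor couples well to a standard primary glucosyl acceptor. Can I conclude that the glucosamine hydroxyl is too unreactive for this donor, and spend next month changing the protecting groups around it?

The successful coupling to the glucosyl acceptor would show that your donor can be activated and can glycosylate a primary alcohol. Provided the conditions matched, it would largely dispose of bad reagents, wet solvent and an excessively disarmed donor. It would not isolate hydroxyl reactivity, because changing the acceptor also introduces a protected nitrogen and a sulfur-bearing linker.

A primary 6-hydroxyl is usually a good acceptor, even on glucosamine. Neighbouring groups can slow it, and an acetamide, if that is your nitrogen protection, can interfere through hydrogen bonding or by capturing the activated donor. Your explanation is therefore possible, but not the obvious default.

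The linker offers another. Both NIS/TfOH and p-TolSCl/AgOTf activate thioglycosides by delivering a strong electrophile to sulfur. A thioester is less nucleophilic than an ordinary sulfide and can survive some glycosylations, but your benzoylated donor is also deactivated and may need warming to react. The S-acetyl group could then compete, consuming promoter and converting acceptor or product into disulfides and other byproducts. I cannot predict how strongly it would compete in your flask. However, the two promoters share this vulnerability, so failure with both is not independent evidence against the hydroxyl, and your sulfur-free control would not reveal it.

You could not draw that conclusion yet, and there is a real risk of spending a month on new acceptors that all retain the offending group. First repeat the successful glucosyl coupling with one equivalent of a simple alkyl thioacetate added, checking by TLC and mass spectrometry both whether the coupling proceeds and whether the thioacetate survives. If either fails, install the sulfur after glycosylation, for example from a chloroalkyl linker. If both hold up, changing the glucosamine protection becomes a reasonable next step.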